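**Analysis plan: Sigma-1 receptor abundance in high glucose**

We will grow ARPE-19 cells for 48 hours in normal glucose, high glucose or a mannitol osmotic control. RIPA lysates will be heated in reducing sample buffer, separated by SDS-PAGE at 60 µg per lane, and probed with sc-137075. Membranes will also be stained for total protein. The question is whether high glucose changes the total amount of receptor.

The customary analysis takes the antibody's signal as receptor. That reading fails on heavily loaded native blots of this lysate, where a top region persists in knockout cells and can be mistaken for oligomer. Our samples will be reduced, heated and run by SDS-PAGE, where sc-137075 gives one clean band, so the customary analysis applies.

1. Each gel will carry all three conditions from one independent experiment.
2. We will measure the receptor band, at about 25 kDa, on an unsaturated exposure, using equal boxes and subtracting the adjacent membrane signal.
3. Each band intensity will be divided by the total protein signal in its lane.
4. Normalized values will be log-transformed and compared across conditions, with experiment as a blocking factor.
5. High glucose will be compared with normal glucose for the main result, and with mannitol to account for osmotic effects.

We will report the fold changes, with confidence intervals, as differences in total Sigma-1 receptor abundance.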